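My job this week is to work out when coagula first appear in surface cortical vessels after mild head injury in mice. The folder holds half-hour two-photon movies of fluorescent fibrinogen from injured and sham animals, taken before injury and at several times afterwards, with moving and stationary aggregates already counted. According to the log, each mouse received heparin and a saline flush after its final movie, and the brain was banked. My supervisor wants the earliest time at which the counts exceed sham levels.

Heparin and flushing would worry me if onset were being read from the banked brains, since early, loose coagula can be lost and the date pushed later. Here both came after the last recording. The counts were made in circulating blood and include moving aggregates, so neither step could have affected them.

I can use the data as they stand. I will average fields within each mouse, compare injured and sham animals over time while allowing for repeated measurements, and report the earliest excess as the first detectable coagula in superficial cortex.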